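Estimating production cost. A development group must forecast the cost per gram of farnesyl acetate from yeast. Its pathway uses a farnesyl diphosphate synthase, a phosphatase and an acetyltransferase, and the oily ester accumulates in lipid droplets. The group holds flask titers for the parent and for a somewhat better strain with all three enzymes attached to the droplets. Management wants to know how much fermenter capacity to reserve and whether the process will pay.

Find the best singly anchored strain before fixing the titer used in the forecast. Proteins on droplets appear to compete for space, so a triple fusion strain can beat its parent and still fall well short of a simpler design. Required culture volume equals target mass divided by the product of titer and recovery fraction. Settling for half the attainable titer thus doubles the volume.

First, order the enzymes by how strongly their substrates favor oil. The acetyltransferase, acting on uncharged farnesol, is the natural leader. In doubtful cases, subtract the substrate's solvation free energy in water from that in triacylglycerol, correcting for ionization at cytosolic ph. A more negative difference means a stronger preference.

Second, prepare oriented anchors by deleting one arm of a droplet protein's hydrophobic hairpin. Preserve the hinge with its proline and positive residues, or the fusion will remain cytosolic. Attach it at an end the enzyme tolerates.

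Third, compare four strains: the parent, the acetyltransferase facing inward, the acetyltransferase facing the cytosol, and the synthase facing the cytosol. Leave the middle enzyme until later, and avoid turning an enzyme inward if its substrate is water-soluble. If only one anchor is available, try it on each enzyme separately.

Fourth, confirm localization by microscopy, and blot gentle lysates after proteinase K treatment. Outward cargo should disappear and inward cargo should survive.

Finally, combine only the helpful fusions. Blot each protein alone and in combination. Lower abundance points to competition, especially if expanding the droplets with oleic acid partly restores titer.

Experience covers few pathways and varies between laboratories, and co-anchoring sometimes costs nothing. Run every combination, including the existing triple, beside the best single fusion and the parent. Base the forecast on the winner, once its titer is confirmed in a fermenter.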